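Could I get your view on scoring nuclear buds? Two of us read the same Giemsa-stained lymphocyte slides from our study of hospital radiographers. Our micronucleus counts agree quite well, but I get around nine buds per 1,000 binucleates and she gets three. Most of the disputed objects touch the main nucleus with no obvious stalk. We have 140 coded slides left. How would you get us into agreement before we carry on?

I'd agree that an object only counts as a bud if you can see a connection clearly narrower than the object itself. Your disagreement sounds like one of definition, and under that rule your colleague's count is probably closer. A protrusion without a constriction is a bleb and isn't scored. A round object that touches the nucleus but has its own complete boundary is a micronucleus, provided it meets the usual size and staining criteria. If it overlaps and you can't resolve either a neck or a boundary, record it as uncertain and leave it out of both totals.

Spend an afternoon together with the pictures in Fenech's 2007 Nature Protocols paper and about fifty objects from your slides, mixing disputed and clear examples. Classify them separately, then discuss the differences at 1,000× under oil. Focus up and down, because a neck often shows in only one plane. Turn your decisions into a one-page photographic guide to keep beside the microscope.

Next, test yourselves independently on a fresh set of 50 to 100 candidates, located by stage coordinates. Compare calls object by object, since totals this low are noisy and can match by chance. Set a target beforehand, such as a kappa of 0.7. Then both scan five to ten slides, which will reveal whether one of you also spots more candidates.

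Once you agree, rescore buds on the finished slides, still coded, and check whether the rule changes any micronucleus calls. Have the code holder divide the remaining 140 so that you each get the same mix of radiographers and controls, with about 10% read by both to catch drift. Include scorer in the analysis.

If a gap persists, have one person score all the buds, or each read half the cells on every slide, so that it can't masquerade as a radiation effect. Your micronucleus agreement is reassuring, as that is the better established radiation endpoint anyway.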